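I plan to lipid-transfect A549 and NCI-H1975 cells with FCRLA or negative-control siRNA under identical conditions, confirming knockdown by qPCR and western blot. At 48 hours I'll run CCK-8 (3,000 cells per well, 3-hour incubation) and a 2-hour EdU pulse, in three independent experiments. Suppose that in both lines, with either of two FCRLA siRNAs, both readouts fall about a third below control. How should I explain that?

The first alternative to consider is stress from the transfection itself. Cationic lipids can slow growth and reduce metabolic activity, but the negative-control cells receive the same reagent and siRNA dose, so that burden is already in the baseline. To create this result, it would have to be substantially greater with both FCRLA siRNAs than with the control, in both lines. Similar duplexes form very similar lipid complexes, making that unlikely. Stress could modestly alter the size of the effect, but it is a poor explanation for the difference.

Sequence-dependent off-target silencing is a fairer concern, because a negative control does not reproduce it and proliferation is easily disturbed. It deserves some thought for FCRLA, which is known mainly as a B-cell protein. However, qPCR and western confirmation would show that the target is present and depleted in these cells. Provided the siRNAs have different seed sequences, both would have to cause similar unrelated effects in two genetic backgrounds, which is less likely than an effect through their shared target.

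CCK-8 also measures cellular reducing activity, so a metabolic change could imitate a fall in cell number. EdU addresses this independently: the fraction of labelled nuclei does not depend on dehydrogenase activity or directly on how many cells were seeded. A fall from, for example, 36% to 24% means that fewer of the remaining cells are synthesising DNA, which simple cell loss would not explain.

The best explanation is therefore that FCRLA supports proliferation in A549 and NCI-H1975 cells under these conditions. Its knockdown lowers both the proportion of cells in S phase and the viable-cell signal by about a third relative to matched controls. The data do not identify the pathway or exclude some accompanying death. Rescue with siRNA-resistant FCRLA would strengthen the attribution, and cell-cycle and apoptosis measurements would refine the mechanism.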